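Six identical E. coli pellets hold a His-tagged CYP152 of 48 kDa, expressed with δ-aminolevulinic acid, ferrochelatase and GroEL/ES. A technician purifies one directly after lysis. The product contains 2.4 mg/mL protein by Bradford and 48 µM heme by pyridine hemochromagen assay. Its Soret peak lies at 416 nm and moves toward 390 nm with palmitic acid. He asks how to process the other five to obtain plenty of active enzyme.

Question 1: When does a CYP152 need extra treatment before purification?

Strong overexpression sometimes outpaces heme loading and leaves around half the enzyme empty, even with supplements. In that case, holding clarified lysate for 16 hours with 0.02 mg hemin per mg total protein can lift occupancy to about 75%. The benefit depends on having a substantial pool of apoprotein to fill.

Question 2: Does this batch contain such a pool?

It does not. Dividing 2.4 g/L by 48,000 g/mol gives 50 µM enzyme, so occupancy is 48/50, or 96%. That is essentially full within assay error. The response to palmitic acid also supports heme being in the active site.

Question 3: How should he proceed?

He should purify straight away, as before. He can load the cleared lysate onto Ni-NTA, wash with 50 mM imidazole, elute with 250 mM, and desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. Routine heme and activity measurements on the pooled product complete the job. An overnight incubation would cost a day for little benefit.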